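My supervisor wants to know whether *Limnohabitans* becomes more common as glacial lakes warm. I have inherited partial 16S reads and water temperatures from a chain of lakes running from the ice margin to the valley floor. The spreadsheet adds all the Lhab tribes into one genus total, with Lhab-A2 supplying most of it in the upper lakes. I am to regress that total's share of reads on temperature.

Before fitting anything, I need to know what that total contains. Lhab-A2 seems to lump real *Limnohabitans* (LimD) with *Polaromonas* relatives found mostly in snow, ice and arctic streams. Counting those would inflate my cold end and could hide a trend. Both can live in mountain lakes, so location cannot sort them.

I will gather references spanning the tribes and long sequences from cultures of every neighbouring genus. Crucially, I will remove the gaps and align them together with our reads in MAFFT, because slight errors in the database alignment can shuffle such similar genera. I will compare likelihood and Bayesian trees from the old and new alignments, at full length and read length, keeping realigned groups supported at both.

If the R-BT065 and Rho-BAL47 sites are covered, LimD should carry both targets and the *Polaromonas* relatives neither.

Only stable *Limnohabitans* placements without conflicting signatures enter my total. Uncertain reads, including Lhab-A4, remain Comamonadaceae. I cannot predict the size of the correction, so I will fit the regression with and without those uncertain reads.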